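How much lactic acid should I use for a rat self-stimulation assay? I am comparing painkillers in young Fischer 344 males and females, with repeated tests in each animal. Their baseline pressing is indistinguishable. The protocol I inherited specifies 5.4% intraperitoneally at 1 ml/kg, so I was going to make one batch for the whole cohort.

Don't give the females 5.4%. One injection can nearly wipe out their pressing, and they may still be below baseline two weeks afterward. Despite those matching baselines, expect about 1.8% in females to do what 5.4% does in males. Using 1.8% for everyone would flatter weak drugs in males.

The recovery evidence is scant and other labs get mixed results, so check locally. Work upward in a few rats per sex until maximal rates fall similarly and partially. Retest only once original baselines return, and analyze the sexes separately.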